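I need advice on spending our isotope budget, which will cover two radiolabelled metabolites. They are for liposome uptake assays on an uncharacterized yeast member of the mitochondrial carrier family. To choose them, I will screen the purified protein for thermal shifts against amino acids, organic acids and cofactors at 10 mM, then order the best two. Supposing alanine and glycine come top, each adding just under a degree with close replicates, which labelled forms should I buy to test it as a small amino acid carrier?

Hold the order until you have tested the unlabelled hits on several other mitochondrial carriers. Glycine and alanine, at 10 to 50 mM, stabilize members of this family whose substrates have nothing to do with them. Your top two could therefore use up the whole budget on compounds the protein does not carry. Close replicates cannot exclude that, and the chemical resemblance of this pair is not enough to establish a preference for small amino acids.

1. Obtain several purified carriers with established substrates unrelated to your hits. Those for ADP/ATP, phosphate and dicarboxylates would suit.
2. Put them and the yeast target in the same buffer, detergent and lipid.
3. Melt each protein in triplicate with no compound, and with each hit at 10 mM and at 50 mM. Include the lower-ranking hits, and include glycine wherever it ranks.
4. For every protein, calculate shift = mean melting temperature with compound − its own mean melting temperature without compound.
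5. Set the target's shift beside the others, first at 10 mM and then at 50 mM, and look for a response that is exclusive to it or clearly greater.

Do not save work by subtracting a stock glycine value or discarding everything below one degree. The effect may be a different size on your protein, and real substrates can give less than two degrees themselves. What you want is the pattern seen with choline, which stabilizes its own carrier and leaves those three reference carriers unshifted.

If the references rise about as much as your target, that suggests general stabilization and gives you no reason to buy the label. Should every hit behave that way, record that there is no convincing candidate and screen more metabolites before spending anything. Otherwise, order the one or two compounds that most clearly single out the yeast carrier, even if alanine or glycine is among them.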